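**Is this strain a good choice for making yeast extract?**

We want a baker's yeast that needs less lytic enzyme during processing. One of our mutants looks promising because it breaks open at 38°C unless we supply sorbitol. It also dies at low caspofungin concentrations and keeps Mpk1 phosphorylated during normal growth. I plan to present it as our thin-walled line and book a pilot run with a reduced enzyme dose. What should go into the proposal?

Get a digestion curve, a glycerol measurement and a suppression test before booking the run. Your strain might actually need more enzyme. Yeast with trapped glycerol becomes overpressurized and compensates by building up its wall. Heat pushes it past its limit, sorbitol offsets the pressure, and caspofungin stops the compensation, which would explain everything you have seen.

The curve matters most for your costs. Wash log-phase cells, adjust them to roughly 0.7 A600 in water, and record the percentage of starting absorbance after adding 150 µg/ml Zymolyase 20T. Compare with the parent, and include samples without enzyme to account for osmotic shock. Also compare glycerol per A600 in unstressed cell pellets. Then knock out every copy of GPD1 and GPD2 in a test derivative and see whether the three traits disappear.

If clearing is fast, glycerol is normal and the traits remain, propose it as wall-defective. Slow clearing, abundant glycerol and recovery point to pressure. That explanation rests on one strain background, with turgor only inferred, so let your own measurements decide.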